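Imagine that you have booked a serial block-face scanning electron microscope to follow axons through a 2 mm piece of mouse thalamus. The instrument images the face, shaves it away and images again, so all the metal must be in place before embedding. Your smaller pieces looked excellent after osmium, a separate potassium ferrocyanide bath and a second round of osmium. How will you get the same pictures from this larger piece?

Most of you will want to scale every step by depth squared. That is reasonable for getting osmium in. Ferrocyanide, however, can take osmium back out, and the surface is already losing stain while the middle waits. Keep a brief bath and you risk a gradient. Leave it for days on the bench and the tissue may disintegrate.

So where is the limit? Nobody has pinned it down. Some labs see damage after roughly 12 hours, but 17–22 hours at room temperature, followed by more osmium, can give excellent 2 mm brain blocks. If you adopt a validated protocol, therefore, adopt the whole thing, later osmium included.

If nothing fits, spend some spare tissue. Make sure osmium has reached the centre, then leave pieces in buffered 2.5% ferrocyanide for, say, 90 minutes and 6, 12, 18 and 24 hours. Finish them all alike, and take electron micrographs of both edge and core. Pale rims, pale cuffs around vessels and crumbling suggest you overshot. A dull core suggests you stopped early. Use the earliest time at which you can trace membranes in both places.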